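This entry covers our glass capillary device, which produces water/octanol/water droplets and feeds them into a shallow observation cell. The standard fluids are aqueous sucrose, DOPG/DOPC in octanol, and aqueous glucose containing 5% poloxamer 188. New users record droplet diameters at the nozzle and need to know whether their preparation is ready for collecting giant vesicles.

1. Check dye retention in a small, membrane-labeled sample, because nozzle images miss later bursting. Without glycerol, 5% poloxamer can rupture vesicles during octanol separation, although labs inexplicably range from heavy losses to routine success.
2. If yours burst, try 0.1% w/v outside, since excess surfactant may be responsible.
3. If oil then clings in salt-free fluids, encourage detachment with confined flow near 1 mm/s, more lipid or negative charge, or 2,000 × g for one minute.
4. Recheck retention, because these remedies come from one setup and may not transfer.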